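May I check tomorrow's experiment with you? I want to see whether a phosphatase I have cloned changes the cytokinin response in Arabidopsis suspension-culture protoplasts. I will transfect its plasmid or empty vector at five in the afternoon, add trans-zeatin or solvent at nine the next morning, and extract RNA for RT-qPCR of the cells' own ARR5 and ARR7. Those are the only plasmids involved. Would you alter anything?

Most people would rest the cells overnight and treat in the morning, and here that is right. An early start and extra ARR2 are needed for ARR5 luciferase, which loses much of its induction overnight and responds weakly alone. You are measuring native transcripts, however, and these are as inducible at sixteen hours as at six. Adding ARR2 would lift their baseline and reduce their induction. Keep your two transfections, treat at nine, and compare the zeatin-to-solvent change in each transcript between phosphatase and empty-vector samples.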